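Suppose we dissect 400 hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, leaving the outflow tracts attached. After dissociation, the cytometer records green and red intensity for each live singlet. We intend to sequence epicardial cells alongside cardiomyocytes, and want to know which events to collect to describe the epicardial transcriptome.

Begin with where the green events originate. The ventricles supply V epicardial cells and the outflow tracts supply O. Assuming equal recovery, the outflow tract share is s = O/(O+V).

A fraction f of the ventricular cells shows enough weak mCherry to cross the red threshold. Requiring green without red leaves (1−f)V of them. If outflow tract cells all pass, their share becomes

s′ = O/[O+(1−f)V].

Thus any f above zero turns a color gate into an anatomical selection. Hypothetically, V = 80, O = 20 and f = 0.75 would turn 20% into 50%. Markers expressed in both regions would conceal the change.

The remedy is to bring f toward zero. Set thresholds with nonfluorescent and single-color hearts. Then count green-only and double-positive cells by region in sensitive, single confocal sections of intact siblings' hearts, which estimates V, O and f. If the double-positive cells are epicardial, collect them too, and take only red, EGFP-negative cells as cardiomyocytes. Check sarcomeric transcripts for true doublets.

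Measure f yourself, because its size is not established and the outflow tract enrichment is an inference.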